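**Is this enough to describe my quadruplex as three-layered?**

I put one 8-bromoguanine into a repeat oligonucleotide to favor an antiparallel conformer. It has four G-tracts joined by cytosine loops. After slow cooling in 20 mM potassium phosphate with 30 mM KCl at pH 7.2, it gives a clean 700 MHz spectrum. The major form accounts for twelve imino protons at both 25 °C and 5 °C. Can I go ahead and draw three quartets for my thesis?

**Best answer**

First look at that same tube below pH 6. If your loop cytosines pair on top of an outer quartet, their switching between protonated and neutral states can wipe out all four of its iminos around neutrality. Four layers then give exactly your result. The 5 °C spectrum doesn't settle it, because the loops may keep moving even below freezing.

Adjust the folded sample to roughly pH 6.5, 5.8, 5.0 and 4.5, recording each at 25 °C. Don't reanneal, or you will reshuffle the conformers. Add 8.3 and 9.4 as support only, since solvent exchange also removes iminos there. Check throughout that the aromatic signals show constant conformer ratios and no new fold.

In the fullest spectrum, divide the major form's total Hoogsteen imino area by four times its average resolved one-proton area. Use areas because a nearly symmetric quartet can return as one peak holding four protons. Then verify each layer with cyclic H1–H8 NOEs.

The mechanism is inferred and may not apply to your fold, so three could still be right.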